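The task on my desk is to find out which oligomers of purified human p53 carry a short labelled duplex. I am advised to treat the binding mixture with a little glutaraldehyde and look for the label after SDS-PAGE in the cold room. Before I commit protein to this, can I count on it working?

Yes, for purified human p53 and a short duplex that it binds, this works. The label migrates with the tetramer and its multiples, even though glutaraldehyde is a poor reagent for duplex DNA. What holds it there is unsettled, but I can read the gel without knowing.

Without fixation, an ordinary boiled SDS sample would release its probe. A native shift would show binding but leave assembly sizes uncertain. The recipe has had no direct comparison with conventional shifts, so I won't claim it is more sensitive, and I'll leave affinities to an unfixed assay.

Each 50 µl reaction will hold at most 2.5 µg p53 and 250 ng infrared-labelled 20 bp DNA. Binding takes 5 minutes on ice plus 15 at 25°C. Fixation takes another 20 minutes at 25°C with 5 µl fresh 0.25% glutaraldehyde. Samples stay unheated and spend equal time in SDS before a 4–12% MOPS SDS gel, run at 150 V and 4°C for around 3.5 hours.

Since p53 alone also gives higher bands, I'll scan for DNA first, then stain to locate the assemblies.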